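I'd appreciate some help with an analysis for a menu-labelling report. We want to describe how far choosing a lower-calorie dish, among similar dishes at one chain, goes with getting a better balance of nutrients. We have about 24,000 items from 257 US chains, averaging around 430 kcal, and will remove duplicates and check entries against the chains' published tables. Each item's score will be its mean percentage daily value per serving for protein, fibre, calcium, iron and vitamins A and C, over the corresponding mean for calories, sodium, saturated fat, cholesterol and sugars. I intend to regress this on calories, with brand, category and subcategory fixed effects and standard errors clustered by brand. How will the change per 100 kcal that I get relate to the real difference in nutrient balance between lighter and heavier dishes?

Your score divides one set of per-serving amounts by another, so portion size cancels. Doubling a dish doubles its calories, its numerator and its denominator, leaving the score unchanged. The score moves only when composition changes.

Having calories on both sides of the regression might seem to force a negative slope, but that cancellation shows it doesn't. Heavier dishes score lower only if their beneficial nutrients fail to keep pace with the components to be limited, which is what you want to measure. If the extra calories bring proportionally more protein, fibre and micronutrients, the score rises. Shared error in the calorie figure could add a slight negative bias, but calories are only one of five denominator terms. At 430 kcal they contribute about 22% of a daily value, usually alongside larger sodium and saturated fat terms. A 10% calorie error would shift the score by roughly 2%, and is small beside the real calorie differences between dishes.

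Your coefficient should therefore be a fair estimate of the real average difference in nutrient balance, as your score defines it, between dishes 100 kcal apart after accounting for chain and dish type. A negative value means lighter dishes tend to be better balanced, while a value near zero means they offer much the same balance in smaller amounts. Report it with its brand-clustered interval as a description of those menus.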